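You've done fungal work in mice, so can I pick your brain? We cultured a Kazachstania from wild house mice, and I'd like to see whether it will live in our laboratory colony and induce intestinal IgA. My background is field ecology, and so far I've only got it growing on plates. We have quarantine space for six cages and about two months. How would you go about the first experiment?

I haven't handled mice myself, but I'd run three dosed and three vehicle cages, each with three same-sex adults. Skip antibiotics, since mouse-associated Kazachstania pintolopesii can colonize without them.

With animal and biosafety approval in place, spend two weeks acclimating, confirming your isolate by ITS sequencing, and screening the mice for resident Kazachstania. Have trained staff gavage about 10⁷ cells in 100 µL saline, and always handle controls first.

Plate fresh, weighed pellets on Sabouraud chloramphenicol agar at 37°C at baseline, days 2 and 7, then weekly through day 35. Steady shedding after clean-cage changes supports colonization.

Freeze extra pellets for total IgA ELISA, and test yeast-binding IgA by flow cytometry, since totals can miss a specific response. Compare groups using cages as your replicates.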